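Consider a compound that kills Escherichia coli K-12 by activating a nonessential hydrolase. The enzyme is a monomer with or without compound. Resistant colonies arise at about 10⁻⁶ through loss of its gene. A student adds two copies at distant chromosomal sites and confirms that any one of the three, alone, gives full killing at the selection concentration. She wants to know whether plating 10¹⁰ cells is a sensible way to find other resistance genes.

Extra copies can fail when a drug activates an oligomer. Missense subunits from one gene can then capture wild-type subunits in inactive assemblies, leaving the resistance frequency unchanged. If the drug also induces the native gene, that locus can dominate the protein pool and give the highest resistance when mutated.

This hydrolase, however, works as a monomer. A defective molecule has no partners to capture, and each surviving gene makes enough enzyme during exposure to kill the cell. The ordinary calculation applies.

Multiply the frequencies for independent loss of the three copies: 10⁻⁶ × 10⁻⁶ × 10⁻⁶ = 10⁻¹⁸. Among 10¹⁰ cells, that predicts 10⁻⁸ colonies by this route, effectively none.

The student should go ahead. She should divide the cells among independent cultures and enough plates to avoid crowding, determine viable counts, and plate a smaller sample of the parent as a control. After restreaking survivors on the compound, she can sequence their genomes and look for genes hit repeatedly, remembering that these may affect uptake or efflux as well as other targets.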